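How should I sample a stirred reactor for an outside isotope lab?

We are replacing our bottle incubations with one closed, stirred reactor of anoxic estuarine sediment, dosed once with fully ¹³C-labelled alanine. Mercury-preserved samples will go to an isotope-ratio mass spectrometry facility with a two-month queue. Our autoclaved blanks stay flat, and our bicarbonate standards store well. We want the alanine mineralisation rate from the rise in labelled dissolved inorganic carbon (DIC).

Split every sample and freeze one part immediately, so that you know how much labelled alanine remained when it left the reactor. Cells may stay active despite plenty of mercuric chloride, and the facility cannot distinguish CO₂ made in your reactor from CO₂ made in its queue. Extra label at early times pulls the rate down, while extra label at late times pushes it up. Your blanks and standards contain no live community, so they say nothing about this.

Here is the whole procedure.

1. Check your preservation in advance, as neither the failure rate nor a universally adequate dose is known. Fix water from live slurry, add label, and compare immediate analysis with two months of storage. A rise in labelled DIC calls for better fixation or a shorter wait.
2. Draw 5 ml at time zero and each later sampling, replacing the volume with nitrogen.
3. Put 2 ml, without poison, straight into a freezer at −20 °C or below.
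4. Transfer 3 ml to a gas-tight, nitrogen-flushed vial holding at least 50 µl of saturated mercuric chloride. Warn the facility that this needs hazardous-waste handling. Passing both portions through 0.2 µm filters and chilling the vials are reasonable precautions that also need verifying.
5. Quantify labelled and unlabelled alanine in the frozen set by gas chromatography–mass spectrometry, calibrating at your salinity.
6. Have the vials acidified with 50 µl of 20% phosphoric acid, and request both DIC concentration and isotope ratio.
7. Work out E = [DIC] × (¹³C atom fraction − natural atom fraction). It should start near zero.
8. Require E ≤ 3 × (S₀ − Sₜ), where S₀ and Sₜ are initial and remaining labelled alanine, and 3 counts its carbons. Discard and report results that exceed this by more than the combined measurement uncertainty.
9. Fit accepted values against time, accounting for removed volume, headspace CO₂ and slurry dilution. Divide by the fraction of alanine that is labelled.

Expect good vials to fall below the ceiling, because some carbon becomes biomass or fermentation products. That gap can hide modest storage respiration, which is why the advance check is worthwhile.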